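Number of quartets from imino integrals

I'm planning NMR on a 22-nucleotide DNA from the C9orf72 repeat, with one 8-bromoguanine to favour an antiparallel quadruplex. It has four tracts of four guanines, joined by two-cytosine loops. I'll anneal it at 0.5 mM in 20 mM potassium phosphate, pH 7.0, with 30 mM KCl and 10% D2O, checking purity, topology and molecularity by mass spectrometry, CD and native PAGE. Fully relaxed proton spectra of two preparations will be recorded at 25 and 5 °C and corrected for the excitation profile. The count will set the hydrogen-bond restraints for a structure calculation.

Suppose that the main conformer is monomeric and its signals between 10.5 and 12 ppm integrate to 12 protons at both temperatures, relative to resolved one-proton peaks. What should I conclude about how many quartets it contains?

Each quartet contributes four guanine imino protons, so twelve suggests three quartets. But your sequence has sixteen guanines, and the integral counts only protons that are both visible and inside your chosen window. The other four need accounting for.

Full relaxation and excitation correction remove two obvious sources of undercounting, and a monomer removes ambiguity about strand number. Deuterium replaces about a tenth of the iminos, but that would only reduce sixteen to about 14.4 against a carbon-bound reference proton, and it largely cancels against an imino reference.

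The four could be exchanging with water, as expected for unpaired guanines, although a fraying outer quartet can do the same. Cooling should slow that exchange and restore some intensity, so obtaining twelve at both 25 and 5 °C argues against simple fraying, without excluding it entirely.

Could an intact quartet be invisible at both temperatures for another reason? In an antiparallel fold, your loop cytosines could pair with each other over an outer quartet. Such pairs can share a proton, which raises cytosine's pKa well above its free value near 4.2. At pH 7 they might therefore switch between protonated and neutral forms. If that happens at an intermediate rate, all four iminos beneath them could broaden into the baseline, and cooling by twenty degrees need not restore them. A NOESY in the same buffer would miss them too.

I would conclude that there are at least three quartets, with a real risk that a fourth is hidden. Before setting restraints, titrate the folded sample through about pH 6.5, 5.8, 5.0 and 4.5 to favour one protonation state, and integrate at each point. Do not reanneal, and check that the resolved aromatic signals still show the same fold. If the count rises to sixteen, assign the imino to H8 NOEs at that pH and restrain four quartets.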